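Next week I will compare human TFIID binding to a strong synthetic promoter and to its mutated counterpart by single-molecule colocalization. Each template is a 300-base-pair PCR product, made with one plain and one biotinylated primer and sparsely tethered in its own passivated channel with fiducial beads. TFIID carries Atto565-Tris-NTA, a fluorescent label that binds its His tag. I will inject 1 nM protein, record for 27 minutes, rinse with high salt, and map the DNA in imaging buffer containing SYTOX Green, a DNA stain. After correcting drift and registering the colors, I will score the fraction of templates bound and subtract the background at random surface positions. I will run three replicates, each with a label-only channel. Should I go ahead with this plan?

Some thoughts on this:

Tris-NTA holds a His tag tightly but reversibly, so could the label come off during 27 minutes at nanomolar concentration? Some probably will, and some will bleach, leaving dark TFIID. That lowers the apparent fraction bound, but the same preparation meets both promoters. If a tenth of the protein were invisible, both scores would fall by roughly a tenth, preserving the contrast. The loss would matter more for absolute occupancy or residence times than for this comparison.

Might released dye or sticky protein imitate binding? The label-only channels reveal dye that associates with DNA or the surface, while random positions measure protein sticking despite passivation. With sparse templates and corrected drift and registration, the area counted around each DNA is small. Chance overlaps should therefore be uncommon, and they are subtracted separately in each channel.

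Can I trust a DNA map made afterward? SYTOX Green alters DNA structure, but it arrives after binding has been recorded. High salt weakens staining, but mapping takes place back in imaging buffer, and the biotin attachment and a 300-base-pair duplex both tolerate salt well. Any TFIID surviving the rinse would cover only part of the template, leaving room for many dye molecules. Bound templates should not selectively vanish from the map, and losing a few at random would merely reduce the sample.

What if some biotinylated primer survives from the PCR? It could occupy tethering sites, but a short single strand stains far more weakly than the full duplex, so it is unlikely to be counted as a template. Even a primer dimer would be several times dimmer. Because detection depends on the amount of duplex DNA, a modest carryover should not appreciably inflate the denominator for either promoter.

Yes, go ahead next week as planned. I am fairly sure that the remaining errors are small or shared between the templates, and three replicates should reveal a substantial difference in binding if one exists.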